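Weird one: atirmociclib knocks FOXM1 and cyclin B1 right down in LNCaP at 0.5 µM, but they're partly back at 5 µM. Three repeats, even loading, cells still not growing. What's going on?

My best bet is that you're seeing two different arrests. At 0.5 µM, CDK4 inhibition holds cells in G1, where both proteins are low. At 5 µM, atirmociclib can outrun its selectivity and stall some in S or G2/M, where both are high even without growth. CDK2 and CDK1 are plausible culprits, though the responsible kinase isn't established.

Run EdU with a DNA stain at 0, 0.5, 1.5 and 5 µM, at your usual harvest time. Use a two-hour pulse, keep the floaters, and blot parallel wells for phospho-RB and cleaved PARP.

- More 4N cells, or S-phase DNA content with little EdU, would support a later stall. Phospho-histone H3 will separate G2 from mitosis.
- If EdU and phospho-RB return along with cleaved PARP, some cells are probably cycling while others die, keeping numbers flat.
- If cells remain in G1 with low phospho-RB, suspect altered expression or turnover of those proteins, and check their mRNAs by qPCR.

Treat an RB-deficient line alongside. CDK4 inhibition needs RB to arrest cells, so if 5 µM still slows their growth, another target is probably involved.

If that's ambiguous, arrest LNCaP with 0.5 µM for 24 to 48 hours, then raise it to 5 µM. A rebound that depends on cells getting trapped later in the cycle should largely disappear. Keep DMSO matched, and handle the plates gently because LNCaP lift easily.

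For CDK4 experiments, stay around 0.5 µM, and don't attribute effects at 5 µM to CDK4 alone.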